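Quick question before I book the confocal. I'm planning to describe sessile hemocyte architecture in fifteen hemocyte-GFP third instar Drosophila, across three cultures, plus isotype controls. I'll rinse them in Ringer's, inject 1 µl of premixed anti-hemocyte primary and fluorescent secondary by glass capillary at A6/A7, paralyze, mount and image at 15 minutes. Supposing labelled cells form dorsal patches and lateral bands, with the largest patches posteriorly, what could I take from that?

The main thing to weigh is whether the injection rearranges what you want to describe. A third instar is roughly 2 µl in total, so 1 µl is a substantial load, even if some leaks back. Mechanical disturbance can release sessile hemocytes, and reattachment takes roughly 30 to 60 minutes, so you would be imaging before full recovery. However, to mislead you about the layout, it would have to strip whole regions or build new ones. A puncture of roughly tens of micrometres is small beside segments several hundred micrometres long, and the fluid spreads through an open cavity. Some thinning is plausible, but released cells would scatter into circulation, not assemble into repeated patches and bands within 15 minutes.

The wound could also collect hemocytes at A6/A7 and exaggerate the posterior bias. In that time I'd expect a small accumulation at the puncture, distinguishable from broad dorsal patches. Antibody delivery is unlikely to create the gradient either, since diffusion into shallow clusters takes seconds to minutes, hemolymph movement spreads the dose, and GFP shows any cells the label misses.

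You could reasonably take that pattern as the real sessile architecture: segmental dorsal patches and lateral bands, largest posteriorly, which agrees with the known arrangement in intact larvae. Agreement with GFP and negative isotype controls would support specific labelling of those cells. Book the confocal, note the puncture site, and treat absolute cell numbers as possibly a little low. A few uninjected GFP larvae would show by how much.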